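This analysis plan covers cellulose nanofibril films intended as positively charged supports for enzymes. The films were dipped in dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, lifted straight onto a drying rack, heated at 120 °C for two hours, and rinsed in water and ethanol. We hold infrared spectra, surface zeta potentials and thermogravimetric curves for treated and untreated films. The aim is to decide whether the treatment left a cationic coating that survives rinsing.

The films reached the oven before their first rinse. Treatment at pH 4 can leave almost nothing when fibrils are washed before curing, probably because the silane condenses too slowly to stay put. That sequence calls for about a day of reaction near pH 8. Here, drying left the silane on the film and heat could condense it, so we will keep the customary treatment and analyze it as usual.

1. We will normalize the infrared spectra to a cellulose band and look for increased alkyl absorption near 2850 and 1467 cm⁻¹.
2. We will compare zeta potentials at matched pH and ionic strength, looking for a change from negative to positive.
3. We will inspect the thermal curves for extra losses near 230 and 470 °C, bearing in mind that a thin coating adds little mass.

We will report a rinse-resistant cationic coating if the spectra and charge agree. We will not claim covalent grafting, because deposited polysiloxane would give the same signals.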